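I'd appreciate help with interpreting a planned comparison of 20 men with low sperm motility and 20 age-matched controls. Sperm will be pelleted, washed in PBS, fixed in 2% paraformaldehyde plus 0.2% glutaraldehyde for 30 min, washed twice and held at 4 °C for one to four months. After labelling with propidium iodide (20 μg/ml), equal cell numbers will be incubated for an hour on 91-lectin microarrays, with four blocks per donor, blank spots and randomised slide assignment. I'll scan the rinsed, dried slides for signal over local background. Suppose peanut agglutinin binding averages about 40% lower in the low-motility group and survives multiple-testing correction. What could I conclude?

You could conclude that low motility is associated with reduced peanut agglutinin (PNA) binding, indicating fewer accessible PNA ligands, chiefly unsialylated Galβ1-3GalNAc, or a smaller fraction of sperm displaying them.

Equal cell numbers, randomised slides and multiple-testing correction make that a sound comparison, with each man's four blocks averaged to give 20 values per group. The signal counts captured cells, so 40% less binding need not mean 40% less sugar.

One to four months in the refrigerator might seem long enough to lose surface glycans. However, this fixative cross-links glycoproteins in place and largely inactivates the enzymes that would trim them, and glycosidic bonds are very stable near neutral pH at 4 °C. To produce your result, storage would have to remove a large share of the ligand, and the low-motility samples would also have to be systematically older. The chemistry makes the first unlikely, and nothing in your plan suggests the second, so storage doesn't change my reading.

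Biologically, the difference could reflect less of this O-glycan, more capping by sialic acid, or different exposure of acrosomal material, which PNA binds strongly. Microscopy with fluorescent PNA would show where on the cell the difference lies. The comparison doesn't establish that the change causes poor motility, but it would give you a credible candidate marker to test in an independent group of men.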